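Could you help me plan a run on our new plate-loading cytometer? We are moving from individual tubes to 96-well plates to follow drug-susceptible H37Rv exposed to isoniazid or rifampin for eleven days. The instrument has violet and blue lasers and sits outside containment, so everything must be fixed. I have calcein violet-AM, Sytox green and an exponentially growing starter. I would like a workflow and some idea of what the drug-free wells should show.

Plan on day-zero untreated wells reading **about 90–95% calcein-only and 0–5% Sytox-only**. The envelope admits calcein well and formaldehyde preserves both stains. Settling for 60–70% as the price of fixation could hide bad gates or an aged starter.

1. Include unstained, single-stained, dual-stained untreated and dual-stained heat-killed wells.
2. Freshly dissolve one vial of calcein violet-AM in 25 µl DMSO. Use 0.5 µl per 100 µl of dilute culture, and bring Sytox to 0.2 µM.
3. Keep the plate dark at 37°C for an hour.
4. Spin in sealed carriers at about 2,900 × g for two minutes. Resuspend in buffered 4% formaldehyde for 30 minutes, with no additional wash. Validate inactivation in your plate format before anything leaves containment.
5. Collect calcein at 405 nm excitation through a 450/50 filter, and Sytox at 488 nm through 530/40. Assess spillover with the single stains.
6. Enclose over 95% of unstained events in the double-negative gate, and take the calcein threshold from them.
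7. Stretch the live polygon along the Sytox axis until it surrounds the whole stained, untreated live cluster. Take most care here, since automatic quadrants based on unstained wells can score ordinary background as injury.
8. Surround the heat-killed cluster with the dead gate, and call the remaining upper region double-positive.
9. Check recovery of mixtures containing 0, 25, 50, 75 and 100% killed cells. The expected baseline comes from one laboratory's chemostat-derived cultures, so your medium and plates need this check.
10. Sample equally old untreated wells every time. They may drift to around 60% calcein-only by your last day, mostly by becoming double-positive.
11. Count colonies alongside. Isoniazid may produce Sytox staining in two to four days, while rifampin may take seven to eleven. Rifampin-treated cells can stay calcein-positive even when they cannot form colonies.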